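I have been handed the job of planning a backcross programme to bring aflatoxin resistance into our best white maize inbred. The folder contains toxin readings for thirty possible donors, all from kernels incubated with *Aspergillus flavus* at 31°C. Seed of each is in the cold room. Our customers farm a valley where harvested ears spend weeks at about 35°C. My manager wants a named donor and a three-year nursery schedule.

A toxin reading reflects both the fungus and the living kernel, and the two respond differently to temperature. At 35°C the fungus can still make ample aflatoxin, while a kernel that held it back at 31°C may do no better than a susceptible one. If I simply take the top donor, I could spend three years transferring resistance that fails in our valley.

So my schedule has to begin with a hot screen. I'll use the folder to draw up a shortlist, then test intact, viable kernels of every finalist at 31°C and 35°C in the same week.

Only temperature should differ. I'll use 10 g per flask at 25% moisture, gas-permeable stoppers, a valley isolate and five days of incubation. I need at least three flasks per donor and temperature, and then a second complete run. I'll count spores as well as measuring toxin, since lightly sporulating grain can still be badly contaminated.

What would make me trust the assay? My resistant and susceptible checks should be well apart at 31°C. If that gap closes at 35°C, I mustn't throw out the run, because this could be the very failure I'm looking for. I'll put killed kernels in both incubators too. A heat-driven rise confined to live kernels points towards the host, while low toxin in dead ones points towards an inhibited fungus. Autoclaving may harm wax and cuticle, so I can't attribute the difference solely to the embryo.

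I'll model log toxin with donor, temperature and their interaction, comparing donors at each setting. Then I'll write down each donor's higher mean and favour the smallest. The leaders also get a separate test with a shallow nick over the embryo, since damage can erase their advantage.

The evidence is too slim to predict how many will pass. If none does, I'll request more accessions. Otherwise I can name the donor and book the nursery, with field trials to check preharvest resistance.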